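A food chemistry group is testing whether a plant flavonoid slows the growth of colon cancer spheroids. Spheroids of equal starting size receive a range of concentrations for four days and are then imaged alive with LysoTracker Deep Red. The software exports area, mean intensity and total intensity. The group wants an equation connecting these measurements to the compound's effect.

Fit total intensity as a decreasing measure of viable tissue. The reason follows from how the image forms.

Total intensity T is the sum of the spheroid's pixel values, so it equals pixel area A times mean intensity M. Dividing by vehicle values gives T/T₀ = (A/A₀) × (M/M₀).

Deep Red accumulates in living outer layers. When treatment stops growth, controls keep expanding, and A/A₀ drops. A stress-driven peak would require M/M₀ to exceed A₀/A, so a spheroid with half the control area would need more than double the brightness. Arrest brightens it only slightly. T therefore falls even before cells die, and killing lowers it further by removing cells that retain dye.

When these effects overlap, fit T/T₀ = b + (1 − b)/(1 + (c/EC50)^h), where c is concentration, b is the lower plateau and h is positive. When they separate, fit two declining phases.

The assumption of slight brightening has limited support and could fail with long exposures or compounds affecting lysosomes. Test it by measuring ATP in the imaged wells, looking for EC50 agreement within roughly twofold.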